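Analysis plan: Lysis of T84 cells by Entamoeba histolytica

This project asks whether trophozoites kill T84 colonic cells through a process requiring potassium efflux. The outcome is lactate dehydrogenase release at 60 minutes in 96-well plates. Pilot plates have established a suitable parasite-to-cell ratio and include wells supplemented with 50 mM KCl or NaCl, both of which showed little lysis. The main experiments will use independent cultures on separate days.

Readings like these arise when two protective salts are both sampled near the bottom of their dose-response curves. NaCl and choline chloride can each prevent much amoebic killing, possibly through osmotic effects or channel modulation. At 50 mM, a salt several times weaker than KCl may therefore look equivalent. Our primary comparison will be potency.

1. We will test KCl, NaCl and choline chloride in twofold increments from approximately 1.5 to 50 mM added, with a no-addition reference. Potassium sulfate at half those molarities will supply matching potassium without extra chloride. Basal potassium will be recorded.
2. Salts will go in immediately before trophozoites. Each dose will have parasite-free wells, and doses that injure those cells will be excluded.
3. We will subtract the matching spontaneous release and express killing as a percentage of the no-addition reference.
4. For each salt and day, we will fit killing = B + (100 − B)/(1 + (c/IC50)^h). Here c is added cation, B is the lower plateau, h is the slope and IC50 is the half-inhibitory concentration. Plateaus and confidence intervals will be reported.
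5. We will divide each control's IC50 by that day's KCl value, average the log ratios and back-transform their 95% intervals. Selectivity will be supported if both intervals exceed one and the potassium salts have similar potency. Wide intervals spanning one will be called inconclusive.
6. Single-dose follow-ups will use the point of greatest separation. For similarly shaped curves, this is near the square root of the product of the IC50s for KCl and the strongest control.

Because the salts also reach the trophozoites, a host mechanism will require further support from silencing T84 potassium channels and showing that potassium loss precedes lysis. Existing evidence covers few cell lines, so we will not borrow IC50s from other cells.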